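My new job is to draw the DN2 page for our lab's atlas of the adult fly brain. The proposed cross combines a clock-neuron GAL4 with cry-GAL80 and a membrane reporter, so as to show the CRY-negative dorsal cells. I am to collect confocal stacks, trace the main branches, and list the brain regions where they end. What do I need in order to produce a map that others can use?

Above all, I need to know whose fibers I am drawing. It is tempting to call everything fluorescent a DN2. Yet in adults, cry-GAL80 paired with at least one clock driver leaves the CRY-positive s-LNvs and DN1as labeled. If my cross does that, I would be drawing three cell types as one.

1. I will write down all the groups labeled by the driver alone. A group comes off this list only when I have seen that it lacks the reporter.
2. I will prepare about ten brains of each genotype, with and without GAL80, and image them identically. Both get the same bright, non-stochastic reporter, because a cell skipped by random labeling looks just like a repressed one.
3. I will stain for PER and PDF and tally labeled cell bodies for every group. A blank fifth lateral neuron will not reassure me about the others, since the failure is selective.
4. If the DN2s remain and the unwanted groups vanish, I will go on to trace. Any leftover signal in those groups, however faint, makes the pattern mixed and sends me to a narrower driver.
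5. With mixed stacks, I can still make a draft. I will account for the unwanted neurons using their known single-cell shapes and pencil in the remainder as DN2. This recovers both main branches, but the anterior one seems to enter the anterior optic tubercle. With narrower drivers and in an electron microscopic reconstruction, it ends before that. I cannot assume that the extra cells are responsible, because the drivers and reporters differ too.
6. I will retrace the branches and tips in R43D03-AD; VT003234 split-GAL4, using cytosolic 20xUAS-6xGFP to make this weak line traceable. Clk9M-GAL4 with Pdf-GAL80 is another option. With either, I should usually expect just one of the two DN2s.

I will order the split line today, and list a target region in the atlas only when the independent tracing supports it.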